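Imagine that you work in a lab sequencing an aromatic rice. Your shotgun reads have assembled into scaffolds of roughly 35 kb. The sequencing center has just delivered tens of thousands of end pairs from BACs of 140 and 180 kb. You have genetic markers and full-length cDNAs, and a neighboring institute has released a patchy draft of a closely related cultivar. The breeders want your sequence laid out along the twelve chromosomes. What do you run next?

Before you run anything, divide insert length by scaffold length. You get four to five. Now picture reconstructing a street from notes that only tell you which house is about five doors from which. You could end up with several lists, each full of vacant lots, and conclude that there are several streets. BAC linking does that to short scaffolds, and the assembly can approach twice its proper length. Piling on more pairs is no assurance, and the insert lengths vary by about a whole house.

You have to learn who lives next door first. That is what the patchy draft tells you, with no new sequencing. Where your assembly stops, theirs often continues.

Here is the order of work, and throughout it you demand two pieces of evidence for a join. First, finish your own plasmid scaffolding, from short inserts to long. Second, check the other cultivar against the genetic map, because a rearranged guide will mislead you. Third, align the two assemblies. Let divergence in single-copy DNA set your identity cutoff, and use dynamic programming to chain hits into unique anchors, permitting small gaps where repeats differ. Fourth, join your scaffolds when they anchor in succession along one of theirs. You borrow order, orientation and a rough distance. You never borrow bases, or you would corrupt the polymorphisms. Without a suitable relative, get these links from 40 kb fosmid ends. Fifth, bring in the BACs, 140 before 180, and then the map.

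This recipe rests on narrow evidence, so audit your result. Does the span match a genome size calculated from the original scaffolds and unassembled reads? Do genetic and physical positions rise together? If independent assemblies share a conflict, suspect the map. Finally, do the cDNAs align whole to mapped sequence, and are the leftovers poor in genes?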